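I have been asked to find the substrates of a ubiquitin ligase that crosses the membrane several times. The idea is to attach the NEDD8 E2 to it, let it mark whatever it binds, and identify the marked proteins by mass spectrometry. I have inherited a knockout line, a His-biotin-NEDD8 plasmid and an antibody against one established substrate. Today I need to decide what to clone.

I should clone a truncation panel and let measured transfer pick the bait. That means three UBE2M fusions without the RING: the smallest cytosolic domain that might bind substrates or their ubiquitin chains, the same domain extended through its neighboring binding region, and the whole remaining protein.

My instinct is to make only the last, since it preserves the native architecture. But such a fusion can accumulate nicely and label almost nothing, while a fragment I would dismiss as too small can reach even a membrane-anchored substrate.

I will put each into the knockout with tagged NEDD8, using unfused ligase as my baseline. Then I will blot for the fusion, for total conjugates and for modification of the established substrate. Only constructs that pass the last two tests go on to nickel and streptavidin purification, and I will take two forward if I can.

The evidence favoring short pieces is narrow, and they could miss recognition inside the bilayer, so the long version stays in my pilot. Any hit will need confirming with the intact ligase.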